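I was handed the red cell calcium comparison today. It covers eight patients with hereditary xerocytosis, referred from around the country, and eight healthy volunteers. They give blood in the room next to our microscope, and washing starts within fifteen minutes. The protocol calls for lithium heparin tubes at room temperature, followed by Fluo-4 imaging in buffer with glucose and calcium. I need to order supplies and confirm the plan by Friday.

My signal will reflect calcium leaking in and being pumped out. When blood travels warm for days, cells run short of fuel and grow leaky, inflating that signal. Then I would want citrate-phosphate-dextrose-adenine tubes at 4°C, checked against fresh blood because labs' results with shipping are mixed.

Here, though, the donors come to us, and fifteen minutes is far too short to exhaust the glucose. Room-temperature heparin is fine. I will order the usual tubes, treat both groups alike and confirm the protocol as written.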